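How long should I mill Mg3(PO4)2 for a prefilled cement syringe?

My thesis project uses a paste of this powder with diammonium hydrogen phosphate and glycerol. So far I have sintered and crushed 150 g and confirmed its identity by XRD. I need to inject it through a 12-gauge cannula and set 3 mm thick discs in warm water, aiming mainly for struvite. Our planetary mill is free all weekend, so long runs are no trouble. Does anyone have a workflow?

Mill the bulk for about an hour, and grind only a small side batch finely.

More surface area sounds helpful, but your paste contains no water until some seeps in. Fine powder probably slows that supply by tightening the pores and forming a crust. Struvite takes six waters of crystallisation and dittmarite takes just one, so a weekend of milling could cost nearly all your struvite while the amount reacted barely changes. Thin discs offer no guarantee against this.

1. Pass the crushed solid through a 355 µm sieve, then dry-mill to a median around 13 µm. Check it by laser diffraction in isopropanol.
2. Make the side batch by wet-milling in ethanol to 3–4 µm, and dry it well.
3. Try the coarse powder first. If it is stiff or falls apart in water, use 7.5 g coarse plus 2.5 g fine per 10 g of Mg3(PO4)2. Blending can more than halve the force, while going entirely fine can roughly double it.
4. Give every paste the same composition, such as 20% ammonium salt in the solids and 2.95 g of solids per mL of glycerol.
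5. Record plateau force through your cannula, as complete extrusion tells you little. Settle on the fewest fines you can work with, since they reduce struvite.
6. Soak discs at 37 °C for three and seven days. Obtain Rietveld weight fractions for struvite, dittmarite, newberyite and Mg3(PO4)2.
7. Divide these by 245.4, 155.3, 174.3 and 262.9 g/mol, respectively. Add the first three to get P, and call the last R. The fraction of magnesium converted is P/(P + 3R). Raw residual percentages mislead because bound water dilutes them.
8. Repeat the force and phase measurements on aged syringes. Stiffening and dittmarite can develop over weeks, although excluding moisture may help.

Treat this as a starting point drawn from one recipe. Long milling also alters crystallinity, anything coarser than 13 µm is untested, and the trend should not be applied to water-mixed cements.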